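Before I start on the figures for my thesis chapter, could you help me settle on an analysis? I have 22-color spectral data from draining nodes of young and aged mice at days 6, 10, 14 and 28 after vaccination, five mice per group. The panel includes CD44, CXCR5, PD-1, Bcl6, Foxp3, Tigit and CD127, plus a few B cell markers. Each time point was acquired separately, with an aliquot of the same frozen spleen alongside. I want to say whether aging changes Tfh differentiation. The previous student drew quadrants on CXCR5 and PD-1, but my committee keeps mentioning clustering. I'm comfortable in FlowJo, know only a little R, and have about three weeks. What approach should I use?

Use manual gating in FlowJo as your main analysis, with one clustering figure in support. Your question concerns known populations, and this fits three weeks.

Replace the quadrants with nested gates. From live, single, non-B CD4 cells, take CD44hi Foxp3-negative cells and gate CXCR5-negative, CXCR5-intermediate and CXCR5hi PD-1hi populations. Count Foxp3+ Tfr cells separately.

At day 6, the high gate may hold cells that precede germinal centers and have only intermediate Bcl6. This doesn't hold in every model, so check Bcl6 median fluorescence in each gate per mouse. Call them GC-Tfh only where it clearly exceeds the intermediate gate and your B cell markers or sections show germinal centers. High Tigit with low CD127 supports the call later, but is common to most responding cells early on. Plot frequencies, numbers per node if available, and the GC-Tfh share of all Tfh, which helps distinguish fewer cells from stalled maturation.

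Check unmixing and overlay your spleen references first, adjusting gates per run but identically for both ages. Because day and batch coincide, comparisons between ages within a day are strongest. Use two-way ANOVA with Sidak-corrected comparisons, treating each mouse as one replicate.

In week two, run the FlowSOM plugin on equal numbers of activated CD4 cells per mouse, using T cell markers and about 10 to 15 metaclusters. This can reveal intermediate states your gates miss. Compare cluster frequencies per mouse, using UMAP only for display. If the references shift, cluster each day separately, or use CytoNorm if the spleen covers your Tfh marker ranges.

Keep week three for figures, and install the plugins now, since their R setup can be fiddly.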